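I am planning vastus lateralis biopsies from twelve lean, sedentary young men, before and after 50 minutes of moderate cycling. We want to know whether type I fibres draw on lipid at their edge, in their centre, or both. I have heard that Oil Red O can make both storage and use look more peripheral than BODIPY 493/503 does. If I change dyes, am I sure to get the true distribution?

Change to BODIPY, because it detects more droplets and measures content more repeatably, although it is not proven unbiased. Expect just over a quarter of its signal within 5 µm of the membrane, against nearly half with Oil Red O. It can also show central depletion where Oil Red O shows only peripheral loss.

Why they differ is unsettled. Oil Red O may pick up membrane lipids or miss central droplets, but BODIPY might overcount. Electron microscopy agrees that most lipid is central, though it can show solely central loss after harder exercise, a comparison in which both method and workload differ.

Put each man's two biopsies on one slide, label laminin and fibre type, and stain for 20 minutes in darkness. Image within a day, starting with at least 13 fibres per type per biopsy. With uniform thresholds, calculate 100 × stained area / region area for the outer 5 µm and the centre.

Go ahead with BODIPY, report the distribution as measured with that dye, and let the region-by-time interaction decide whether you claim a regional difference.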